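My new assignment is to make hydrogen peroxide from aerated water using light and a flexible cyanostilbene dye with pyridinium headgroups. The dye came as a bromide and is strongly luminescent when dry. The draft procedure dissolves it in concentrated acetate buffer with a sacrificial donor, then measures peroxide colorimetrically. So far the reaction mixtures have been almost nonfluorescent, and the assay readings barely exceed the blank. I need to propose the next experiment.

Bromide and acetate are the only anions on offer, and neither is a good bet for assembling this cation. A dye that is bright dry and dark in solution is probably losing its energy through molecular motion. More buffer need not fix that, because the identity of the anion can matter more than ionic strength.

I need a charge-diffuse partner that joins the aggregate. Iodide is one, but peroxide oxidises it, which would complicate my measurement. I will try sodium hexafluorophosphate, adding increasing amounts to the dye in the complete donor mixture. I will track fluorescence quantum yield, confirm particles by microscopy and illuminate samples from the point where emission levels off. Any change of medium will need a new titration.

Each suspension will be made quickly at room temperature. Annealing can lose most of the activity, probably partly through reduced surface area.

That guidance comes from a different dye family making hydrogen, so I must check that it transfers. I will compare against water in place of salt, retest both filtered solid and filtrate, and prepare peroxide standards in the same medium.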